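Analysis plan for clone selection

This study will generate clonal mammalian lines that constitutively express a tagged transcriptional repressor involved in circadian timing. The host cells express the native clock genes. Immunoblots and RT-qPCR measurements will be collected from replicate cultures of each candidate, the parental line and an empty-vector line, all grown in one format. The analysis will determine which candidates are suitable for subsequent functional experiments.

Total repressor abundance will not determine eligibility at any stage. A protein that represses itself and its stabilizing partners can end up below parental levels despite greatly elevated mRNA and activity, so an abundance filter could exclude functional lines.

All candidates with detectable full-length tagged protein will proceed. Tagged, endogenous and summed signals will be reported descriptively from equally loaded blots. Direct target expression will be calculated as 2^(−ΔΔCt) against the controls, and acceptance will require reproducible repression exceeding control replicate variation. Accepted clones will be ranked by repression and by the response of the wider loop. For CRY1, this means reduced DBP mRNA against a nonglycolytic reference, reduced endogenous CRY1, PER1 and PER2, and elevated BMAL1. The study phenotype will not inform selection.

Low total protein will prompt a total mRNA measurement for silencing and an assessment of epitope masking. Because such decreases have little supporting evidence and no established size, none will be required, and consistency will be examined across independent clones. Validated lines will be reported as having increased repressor activity.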